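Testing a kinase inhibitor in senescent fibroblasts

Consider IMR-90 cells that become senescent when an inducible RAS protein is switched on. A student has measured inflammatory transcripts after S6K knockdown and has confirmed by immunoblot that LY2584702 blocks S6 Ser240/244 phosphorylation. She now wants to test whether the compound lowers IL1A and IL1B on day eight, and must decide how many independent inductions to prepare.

Plan for a much smaller effect than knockdown gives. Phospho-S6 confirms drug activity without predicting cytokines: depleting either S6K lowers cytokines while barely changing the marker, whereas LY2584702 suppresses the marker but lowers IL1A and IL1B only slightly. Lacking transcript data for the drug, assume a 20% reduction (0.32 cycles), and allow for no detectable change. Prepare about 9.5(s/0.32)² + 3 vehicle–drug pairs for 80% power at two-sided α = 0.025, where s is the standard deviation of paired ΔCt differences. The evidence covers one compound in one fibroblast model, so run a pilot first.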